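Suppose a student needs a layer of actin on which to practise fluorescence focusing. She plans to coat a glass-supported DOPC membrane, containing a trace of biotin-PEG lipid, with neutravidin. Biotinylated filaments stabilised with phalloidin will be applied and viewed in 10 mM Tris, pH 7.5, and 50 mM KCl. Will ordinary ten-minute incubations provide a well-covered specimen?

Actin capture on such membranes fails when the salt is wrong for the linking protein. At pH 7.5, avidin captures very few biotinylated filaments in 1 M KCl, and native streptavidin captures few in low salt. Neutravidin, the protein in this example, works at both 50 mM and 1 M, saturating in roughly ten minutes when enough filaments are supplied.

The ordinary procedure therefore applies. The student should add dilute filaments every ten minutes until coverage stops increasing, wash with five to ten chamber volumes of her buffer, and begin imaging.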